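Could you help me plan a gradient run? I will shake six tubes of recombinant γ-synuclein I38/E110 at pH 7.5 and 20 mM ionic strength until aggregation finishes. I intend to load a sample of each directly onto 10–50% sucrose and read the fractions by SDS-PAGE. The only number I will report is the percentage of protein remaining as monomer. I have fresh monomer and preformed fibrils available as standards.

Loading the reactions directly is right for this measurement. Under your conditions, I38/E110 forms oligomers that end up alongside fibrils in 50% sucrose. Anyone wanting separate figures for those two has to pellet the fibrils in buffer first, at 100,000g for 30 minutes, and then fractionate the supernatant. You want only monomer, which stays at 10% sucrose or less however the bottom layer is made up.

1. Mix each finished reaction gently so that your sample is representative. Keep an aliquot for measuring total protein, and record the volume you load.
2. Layer each sample onto a 10–50% (w/v) sucrose step gradient. Prepare matching gradients for the fresh monomer and preformed fibrils, and include them in each run.
3. Centrifuge at 113,000g for 4 hours.
4. Collect fractions from the top, including the sample layer above the sucrose, since leaving that behind would lose monomer. Note each volume, and resuspend anything on the floor of the tube.
5. Run every fraction on SDS-PAGE beside known amounts of your protein, keeping the bands within the stain's linear range. Use the fresh monomer gradient to decide which fractions count as monomer. Band position on the gel cannot decide this, because SDS breaks many aggregates into single chains.
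6. Convert band intensities to amounts, allowing for fraction volumes, and compare their sum with the load. Track down any substantial shortfall, since selectively losing aggregates would inflate the monomer percentage.
7. Once recovery is satisfactory, divide the protein in the monomer zone by all the protein recovered and multiply by 100. Do this separately for each of the six tubes.

Go ahead with the gradient alone, and report the mean monomer percentage with its spread across tubes.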